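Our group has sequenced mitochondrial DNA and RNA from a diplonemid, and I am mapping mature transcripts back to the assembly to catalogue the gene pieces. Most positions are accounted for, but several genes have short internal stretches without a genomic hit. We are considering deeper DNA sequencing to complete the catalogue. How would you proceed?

Start with the DNA beside your existing hits. In these mitochondria, the ends of gene pieces can be so densely edited that an aligner abandons them. More sequencing would then return the same unrecognised sequence.

1. At each gap, orient both neighbouring contigs like the transcript. Copy slightly more than the gap's length from beyond the upstream hit and from before the downstream hit.
2. Replace G with A and T with C in these flanks and the transcript. Extend inward from both sides without indels.
3. Return to the original letters, and require differences consistent with A-to-I editing (G in cDNA) or C-to-U editing (T in cDNA). Distrust very short fits.
4. Consider residual T runs as uridine additions, which can reach about 50 bases.
5. Enlarge the pieces that fit, keeping their number unchanged. Confirm them by remapping RNA in the reduced alphabet and checking that DNA reads carry the unedited bases.

Search your whole assembly and raw reads the same way for anything left. Only those still unassigned stretches argue for more sequencing, as they may lie on unsampled chromosomes.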